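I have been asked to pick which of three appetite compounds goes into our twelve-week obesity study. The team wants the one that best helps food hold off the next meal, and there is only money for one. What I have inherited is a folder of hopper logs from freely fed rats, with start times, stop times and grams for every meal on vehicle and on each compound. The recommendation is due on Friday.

My ranking needs gut fullness, because meals land on leftovers. Minutes per gram would flatter a compound that merely shrinks meals, and would count baseline waiting as food's effect.

Starting from zero after a long pause, I'll update each rat's meal-end fullness as x = max(0, √previous x − k × gap/2)² + grams, where gap is time since eating stopped. I'll fix one k that best predicts held-out vehicle intervals.

Then I'll fit `interval ~ fullness * compound + (1 | rat)`, separating light from dark, and rank on predicted delay at matched fullness, checking slopes for extra delay per gram.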